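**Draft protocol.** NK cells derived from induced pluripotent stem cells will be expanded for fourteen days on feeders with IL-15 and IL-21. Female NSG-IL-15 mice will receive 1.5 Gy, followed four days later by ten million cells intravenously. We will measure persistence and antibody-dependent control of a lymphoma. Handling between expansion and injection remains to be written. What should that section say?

**Comments.** The draft fixes the test conditions but leaves the days just before them unspecified. Living material can be changed by that interval in ways that only emerge afterwards. Yeast held longer in slow continuous culture can survive later near-starvation less well, for unknown reasons, despite having reached the same nominal steady state.

Here the interval would by default be spent in cytokines. Conventional expanded NK cells treated that way can cause weight loss within 24–48 hours, sometimes severe, probably because they are still activated. Withdrawing cytokines beforehand can prevent this without evident loss of engraftment or antibody-dependent killing. Stem-cell-derived cells may behave similarly, and a good line could be rejected as toxic, so include a pilot:

1. Split the culture two to four days before transfer, allowing spare cells for losses.
2. Wash one half into cytokine-free RPMI with 10% serum, at about a million cells per mL. Feed the other as before.
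3. Check that resting lowers CD69 while viability and CD16 hold.
4. Inject both on the same day, weigh daily with humane endpoints, and measure plasma human IFN-γ.
5. Use rested cells if weights stay stable, IFN-γ stays low, and persistence and killing are retained.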